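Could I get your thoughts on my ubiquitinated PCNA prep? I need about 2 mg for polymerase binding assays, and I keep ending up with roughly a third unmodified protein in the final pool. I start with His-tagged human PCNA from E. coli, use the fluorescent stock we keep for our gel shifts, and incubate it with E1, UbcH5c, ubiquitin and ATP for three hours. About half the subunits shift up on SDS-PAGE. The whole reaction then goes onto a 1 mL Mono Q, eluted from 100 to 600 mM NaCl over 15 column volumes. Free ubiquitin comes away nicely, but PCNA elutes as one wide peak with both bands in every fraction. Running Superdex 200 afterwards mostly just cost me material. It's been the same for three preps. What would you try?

I'd push the reaction to completion rather than change the purification. PCNA is a trimer, so with half the subunits randomly modified, three quarters of the rings are mixed and only one in eight carries three ubiquitins. Neither column will separate those cleanly.

There are three likely limits on conversion:

1. The label may be blocking the site. An NHS ester dye can occupy K164, and even a cysteine label could interfere if it sits nearby. Use unlabelled PCNA, and if you need fluorescence, label afterwards with a maleimide, since ubiquitin has no cysteines.

2. The conditions may be too slow. Without an E3, UbcH5c modifies PCNA best near pH 9 in low salt. Start with 10 µM PCNA subunits, 100 nM E1, 20 µM UbcH5c and 50 µM ubiquitin at 37 °C, with 25 mM NaCl, 3 mM ATP, 5 mM magnesium chloride and 0.5 mM TCEP. The S22R mutant of UbcH5c helps limit chain formation.

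3. The reaction may be running down. If so, add fresh E1, ATP and ubiquitin after two hours.

To tell these apart, run 20 µL reactions with labelled and unlabelled PCNA in both your current buffer and the pH 9 buffer. Top up half of each at two hours, and compare at one, three and six hours by Coomassie staining, since fluorescence misses unlabelled subunits. If only the labelled stock stalls, the dye is responsible.

Once conversion exceeds 90%, scale up with about 5 mg of PCNA. Keep the Mono Q, using 200 to 500 mM NaCl over 30 column volumes, and skip the Superdex unless E1 carries through. Do any labelling after the Mono Q, since a variable number of dyes per ring may widen the peak and hide a small shift from ubiquitin. You can check by comparing the peak widths of labelled and unlabelled PCNA. Your old pools are worth a second reaction if the label proves harmless.

If conversion still stalls, use His-tagged ubiquitin with untagged PCNA and elute from nickel with a shallow imidazole gradient. That removes unmodified rings and enriches the fully modified ones, although some mixed trimers will remain.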